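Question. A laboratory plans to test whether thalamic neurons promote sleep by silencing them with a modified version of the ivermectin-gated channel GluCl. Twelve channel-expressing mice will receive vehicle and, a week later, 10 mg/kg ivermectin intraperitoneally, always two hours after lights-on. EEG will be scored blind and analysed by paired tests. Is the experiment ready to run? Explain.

Model answer. Time of day is an obvious concern, but both injections fall at the same hour. The weakness is that the drug is never given without its target. Whenever a compound has another way of changing the readout, such a design merges the two effects. For example, an inhibitor of amyloid cluster formation on fibrils can also inactivate clusters formed elsewhere, so that fibrils wrongly get the credit for them. Here, sleep lost to ivermectin itself would be ascribed to thalamic silencing, overstating the neurons' role.

The plan is therefore not ready. Ivermectin at 10 mg/kg can make mice wake more and spend less time in NREM and REM sleep with no functional channel present. With standard GluCl, the workable range seems narrow: 5 mg/kg acts without detectably affecting controls, whereas 2.5 mg/kg leaves sleep unaltered despite both subunits. This variant needs its own validation. The laboratory should add surgically matched mice lacking a working channel, try doses beginning at 5 mg/kg, and discard any that shift their sleep. It should then confirm silencing electrophysiologically and compare the drug-minus-vehicle change between groups.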